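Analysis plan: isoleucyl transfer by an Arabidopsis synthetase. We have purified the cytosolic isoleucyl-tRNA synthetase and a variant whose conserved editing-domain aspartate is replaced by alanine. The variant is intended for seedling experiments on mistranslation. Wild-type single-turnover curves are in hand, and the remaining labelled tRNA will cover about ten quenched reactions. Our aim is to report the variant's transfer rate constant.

We will allow for transfer up to fivefold slower than wild type, because this substitution can slow synthesis despite lying far from the synthetic site. Unchanged transfer in the *E. coli* mutant does not reliably extend to other orthologues, so reusing wild-type times could miss the plateau. Evidence across species is thin, so a pilot will set the schedule. We will divide background-corrected product at three wild-type half-lives (t) by product at forty to obtain f, estimate k = −ln(1 − f)/t, and sample from 0.25 to 4 mutant half-lives.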